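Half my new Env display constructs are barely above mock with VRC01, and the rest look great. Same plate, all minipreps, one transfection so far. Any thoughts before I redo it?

My first suspect is the minipreps, since variable DNA quality can wreck transfection. Check them on a gel, quantify by dye, and get whole-plasmid sequencing to catch frameshifts or deletions. Remake bad preps with a transfection-grade kit.

If the weak constructs share a parent strain or mutation, suspect the design instead, through either poor surface expression or a lost or shielded VRC01 epitope. Some well-expressed, cleaved Envs barely stain with VRC01 even though it neutralizes them, so don't discard any on that signal alone.

Repeat in duplicate with equal DNA, 10% GFP plasmid and one good construct, staining with VRC01 and compatible non-CD4-site antibodies such as 2G12 and PGT121. Low GFP points to DNA or transfection. Good GFP and 2G12 or PGT121 implicate the epitope, so check loop D, the CD4-binding loop, V5 and the shielding N197 glycan. If only GFP is good, stain permeabilised cells or blot lysates to separate retention from poor expression, then revisit the signal peptide and tail.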